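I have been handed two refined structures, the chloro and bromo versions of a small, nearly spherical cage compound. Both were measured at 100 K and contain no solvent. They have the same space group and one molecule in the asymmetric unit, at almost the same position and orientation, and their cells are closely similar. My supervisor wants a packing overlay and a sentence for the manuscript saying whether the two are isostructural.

Is there any reason to distrust an ordinary overlay here? Mercury's default cluster of 15 can mislead when molecules are very long or flat, because all 15 may sit in one double layer and reveal nothing about how the next one stacks. XPac can mislead by finding 3-D similarity among only alternate molecules. Those possibilities are the reason for using clusters of 20 to 30 and looking for skipped molecules.

My cages, though, are nearly spherical. The 14 nearest neighbours surround the central molecule on every side, so the default cluster already samples all three directions. The cells and molecular positions also correspond, leaving no second set of molecules that could be arranged differently.

The routine comparison will do. I will load both files into Crystal Packing Similarity, allow molecular differences, and keep 15 molecules with tolerances of 20% and 20°. If all 15 overlay, I will call the pair isostructural and give the count, the root-mean-square deviation, the atoms compared and the tolerances, alongside the two cells.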